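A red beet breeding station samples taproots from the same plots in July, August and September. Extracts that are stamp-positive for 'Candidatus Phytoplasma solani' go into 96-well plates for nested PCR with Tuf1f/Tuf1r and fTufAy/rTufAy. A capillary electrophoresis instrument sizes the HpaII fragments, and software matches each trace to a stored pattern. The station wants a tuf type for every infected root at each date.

A correct call requires two events: the target must amplify, and its fragments must identify the type. Therefore:

Fraction correctly typed = P(amplification) × P(correct call, given amplification).

The first factor is settled before anything enters the capillary. With standard primers on beet taproots, it may be only about one half, and red beet can fare much worse. Even perfect sizing cannot lift the result above that ceiling.

To raise it, list the wells with little or no product near 940 bp before digestion. Replate their original extracts, amplify with fusAF1/tufBR1, and follow with a semi-nested fusAF2/tufBR1 round. If the first system succeeds in a fraction p and the second rescues a fraction r of the remainder, coverage becomes p + (1 − p)r, which can approach one. Evidence for red beet is thin, so record both fractions.

The second factor depends on the enzymes, because HpaII leaves tuf-d hidden among tuf-b. Prepare two digest plates, HpaII at 37°C and TaiI at 65°C. Since amplicon lengths differ, store separate tuf-a, tuf-b and tuf-d reference traces for each primer system.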